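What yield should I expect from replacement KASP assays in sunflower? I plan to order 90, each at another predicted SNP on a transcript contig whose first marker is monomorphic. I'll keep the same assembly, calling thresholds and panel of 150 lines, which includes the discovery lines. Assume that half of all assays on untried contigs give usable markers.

Probably fewer than the 45 you might hope for, and the reason lies in how the list is chosen: every replacement comes from evidence that has already misled you. Mistakes with a common origin come in batches. Here, the miscalled or misaligned reads that probably produced the first SNP may have produced its replacement as well.

In fish EST arrays, monomorphism tends strongly to repeat along a contig, cutting yield to about two-thirds, while outright assay failure barely repeats. If sunflower behaves similarly, you would get about 30 markers, but that is an extrapolation across both species and chemistry.

Unless you need those particular genes, substitute untried contigs or ones whose assay failed, with fresh primer sites. Otherwise allow three assays per marker, and run an initial batch beside untried contigs, comparing the polymorphic fraction of working assays before ordering the rest.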